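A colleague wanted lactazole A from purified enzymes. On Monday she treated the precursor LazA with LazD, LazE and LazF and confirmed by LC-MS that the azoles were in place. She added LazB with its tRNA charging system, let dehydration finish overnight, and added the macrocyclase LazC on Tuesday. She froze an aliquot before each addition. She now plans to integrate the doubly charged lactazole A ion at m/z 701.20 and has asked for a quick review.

That trace will probably show only a minor product. Expect mainly Dha4-lactazole, 18 Da lighter, at m/z 692.20.

Correct azoles do not protect the remaining serines. With LazC absent overnight, the dehydratase had time to convert all five, including the one that normally survives. The likely reason it usually survives is that ring closure gets there first, although this is inferred from endpoint measurements.

She should first run the aliquot frozen just before LazC. A loss of about 90 Da from the azole intermediate means five dehydrations, whereas the native pattern needs 72 Da. She should then extract 692.20, 701.20 and 710.21 from the final sample with 0.1 m/z windows and locate any extra dehydration by MS/MS.

Moving LazC forward to join LazB would reverse the error, leaving one serine too many and giving mainly the +18 Da product. For lactazole A, she should add every enzyme at the start, incubate overnight at 25 °C, and match retention time and fragmentation to an authentic standard.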